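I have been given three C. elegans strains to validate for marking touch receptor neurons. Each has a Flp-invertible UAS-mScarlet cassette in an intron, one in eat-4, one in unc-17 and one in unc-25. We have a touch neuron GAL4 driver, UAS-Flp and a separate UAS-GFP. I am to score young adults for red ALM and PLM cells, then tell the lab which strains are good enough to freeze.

Judge each strain against what its host gene does in these cells, and discard none until it has been tried with a pan-neuronal driver. Having its own UAS does not guarantee that a reporter will work inside a gene. In flies, insertions in genes for an unused transmitter can be wholly dark, perhaps because the locus is silenced. That evidence is narrow and may not carry over to worms, so my controls will have to decide.

ALM and PLM are glutamatergic, so I predict labelling from eat-4. I expect little or none from the cholinergic marker unc-17 or the GABAergic marker unc-25. Scoring touch neurons alone could therefore make me throw out two good strains.

I will get the broad driver now and cross both, with Flp, looking for a distinct pattern from each. In parallel, I will test the touch driver and Flp on a reporter known to work there. For each worm, I will divide double-positive cells by green cells, giving a lower bound on inversion.

If both controls work, I will record any zero and freeze the strain. Darkness with the broad driver would make me suspect the strain or cross.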